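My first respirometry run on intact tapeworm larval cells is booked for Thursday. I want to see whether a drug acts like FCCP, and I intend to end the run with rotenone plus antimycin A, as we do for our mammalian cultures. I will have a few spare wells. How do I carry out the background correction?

Verify inhibition first. Such cells can respire through both inhibitors, so subtraction could remove real respiration. This is unexplained and thinly documented, in one tapeworm strain.

Follow FCCP-stimulated cells for an hour with vehicle, normal or tenfold inhibitor doses, including mammalian and cell-free controls. Subtract if yours drop to a plateau that uncouplers cannot raise. If neither cell type responds, replace stocks and check injection.

If only mammalian cells respond, skip subtraction. Compare (after − before) / before for your drug with vehicle, and confirm membrane potential loss using TMRE dye.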